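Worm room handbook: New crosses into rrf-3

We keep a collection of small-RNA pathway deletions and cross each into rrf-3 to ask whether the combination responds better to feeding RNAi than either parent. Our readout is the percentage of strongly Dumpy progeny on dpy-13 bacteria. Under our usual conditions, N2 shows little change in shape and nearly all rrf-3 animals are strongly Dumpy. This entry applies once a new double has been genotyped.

Because N2 hardly responds, rrf-3 may be only just over the threshold for this phenotype, however complete it looks.

1. Blend density-matched dpy-13 and empty-vector cultures to 100%, 85%, 75%, 67% and 50% dpy-13. Wider steps could straddle the entire decline.

2. Try these on rrf-3 first. The range is borrowed from limited experience with another clone and needs checking here.

3. Adopt the strongest blend giving around 5–20% strongly Dumpy animals. Detecting an increase does not require a midpoint.

4. If scores plunge between two blends, add one between them. Extend below 50% only when scores stay high, since excess dilution can silence the doubles' response too.

5. Plate the double and both parents from one seeding, with vector-only controls, at 20°C. Slight batch differences can mimic enhancement, and controls reveal shape defects unrelated to RNAi. Change the dose if all strains score at the same extreme.

6. Repeat with a second, inherently weak clone to exclude a target-specific effect. Infer separate pathways only with null alleles, because partial defects in one pathway can also add up.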